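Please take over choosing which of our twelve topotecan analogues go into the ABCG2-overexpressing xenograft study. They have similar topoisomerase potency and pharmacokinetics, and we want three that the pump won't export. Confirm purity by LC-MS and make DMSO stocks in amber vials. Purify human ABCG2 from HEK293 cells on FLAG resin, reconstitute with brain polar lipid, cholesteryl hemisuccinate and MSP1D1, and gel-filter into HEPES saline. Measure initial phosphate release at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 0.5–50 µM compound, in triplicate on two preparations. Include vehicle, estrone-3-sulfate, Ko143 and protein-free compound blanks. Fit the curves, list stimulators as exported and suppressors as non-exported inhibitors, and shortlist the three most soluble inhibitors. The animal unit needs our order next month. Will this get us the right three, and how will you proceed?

The shortlist depends on whether ATP turnover tells us which compounds leave a cell. Several technical risks look manageable. Your protein-free blanks address interference from coloured analogues, and Ko143 distinguishes ABCG2 activity from contaminating ATPases. The lipid and sterol should support a functional pump. Camptothecin lactones open at neutral pH, but DMSO stocks and short initial-rate measurements limit that problem.

The classification rule is more troubling. Reading stimulation as transport works best for a pump that idles slowly and accelerates when given substrate, as P-glycoprotein often does. Reconstituted ABCG2 commonly hydrolyses ATP rapidly without added drug. A transported compound can leave that rate unchanged, or lower it if the loaded pump cycles more slowly than the empty one. Suppression is therefore compatible with both blockade and export, and close relatives of topotecan, itself a substrate, are plausible candidates for slow export.

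Estrone-3-sulfate and Ko143 could both behave perfectly without exposing this ambiguity. Nor can nanodiscs resolve it, because both membrane faces contact the same solution and nothing accumulates on either side. The rule also overlooks an analogue that the pump does not recognise at all, which would give a flat curve and might be your best candidate. Choosing the most soluble suppressors could thus send three exported drugs into mice.

I will make one change, replacing the ATPase screen with a cellular accumulation assay for all twelve analogues. I will compare the ABCG2-overexpressing xenograft line with its parent, with and without Ko143, using topotecan as the exported reference. Intracellular drug will be measured by LC-MS at concentrations near the expected unbound exposure, since high doses could saturate the pump. We will take the three most soluble compounds that accumulate similarly in both lines and gain little from Ko143, or fewer if fewer qualify. My rough estimate is two to three weeks, which should meet your order date. I am confident that the original rule carries a substantial risk of choosing wrongly.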